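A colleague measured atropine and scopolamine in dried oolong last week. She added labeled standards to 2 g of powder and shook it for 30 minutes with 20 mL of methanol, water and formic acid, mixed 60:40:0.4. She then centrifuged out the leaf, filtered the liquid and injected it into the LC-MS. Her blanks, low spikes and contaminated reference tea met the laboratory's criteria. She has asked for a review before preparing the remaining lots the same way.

The point to check is whether any water is separated from the extract and discarded. That happens when hydrated tea is extracted with acetonitrile and citrate salts. The liquid splits in two, and the protonated alkaloids probably stay partly in the aqueous layer, lowering the signal. For that procedure, acetonitrile alone is the sensible starting solvent.

Her methanol and water remain a single liquid, and the centrifuge removes only solids. The alkaloids are charged, but they are dissolved in the very solution she injects. Here the water is useful, since it swells the plant tissue and, together with the acid, helps dissolve alkaloid salts.

She should continue unchanged, adding standards, shaking with the acidified aqueous methanol, centrifuging and filtering. Each batch should keep its blank, low spike and reference tea. As with any tea extract, she can monitor ion suppression by dividing the raw area of a spiked blank extract by that of an equal solvent standard. Nothing here calls for a water-free extraction, and the remaining lots can go ahead.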